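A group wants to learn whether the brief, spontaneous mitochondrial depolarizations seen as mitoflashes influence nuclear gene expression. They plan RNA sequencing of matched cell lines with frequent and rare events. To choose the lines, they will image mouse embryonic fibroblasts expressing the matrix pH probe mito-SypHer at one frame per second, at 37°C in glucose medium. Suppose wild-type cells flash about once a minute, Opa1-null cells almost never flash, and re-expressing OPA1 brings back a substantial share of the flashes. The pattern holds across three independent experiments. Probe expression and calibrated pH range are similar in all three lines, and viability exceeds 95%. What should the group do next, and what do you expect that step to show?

The group's question concerns depolarizations, but mito-SypHer reports matrix pH. A flash is the alkalinization expected when membrane potential drops and the respiratory chain responds by pumping protons faster. Counting flashes therefore counts depolarizations only where that response is intact.

The optical difference itself looks sound. Similar expression and calibrated range argue against a dim or saturated probe, high viability argues against dying cells, and three experiments make chance unlikely. Rescue ties the difference to OPA1 and makes a clonal accident improbable.

However, none of this shows which step needs OPA1. The protein maintains cristae and supports respiratory chain organization and mitochondrial DNA. Null cells can stay viable on glucose while respiring poorly, sustaining their potential partly through reversed ATP synthase. Their mitochondria could therefore depolarize repeatedly without producing the burst of pumping that makes a pH flash, although results on this are mixed across laboratories. Restoring OPA1 would restore that response and give exactly the rescue described. Calibration shows that the probe can report alkalinization, but not that these mitochondria can generate it.

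Fragmentation might also make events smaller and harder to see, although individual fragments should be resolvable, so I doubt it explains their near absence. Meanwhile, I see no strong reason why losing OPA1 should abolish the transient conductance that initiates a depolarization. Sequencing now could compare lines that both depolarize often, while attributing the broad consequences of OPA1 loss to event frequency.

The next step should be to image membrane potential directly in all three lines, using low, nonquenching TMRM alongside mito-SypHer under the same conditions, and to hold the sequencing until then. I would count reversible drops independently of the pH signal, normalized to mitochondrial area, and finish with an uncoupler to confirm that each line has a measurable potential to lose. I expect wild-type and rescued cells to show depolarizations paired with flashes, and null cells to show continued, perhaps comparably frequent, depolarizations with little or no alkalinization. That would disqualify these lines as a frequent versus rare comparison. I am very sure the measurement is needed first, and moderately confident of its outcome.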